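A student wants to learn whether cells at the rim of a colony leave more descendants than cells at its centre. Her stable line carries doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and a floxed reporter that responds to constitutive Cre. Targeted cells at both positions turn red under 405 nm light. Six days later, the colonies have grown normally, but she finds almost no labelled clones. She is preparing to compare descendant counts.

PhoCl can photoconvert without Cre ever recombining its target, and only recombination leaves a heritable label.

**1. Do the missing clones mean that the targeted cells left no descendants?**

No, because they were probably never labelled. Cre flanked by two cleavable anchors can fail in stable, inducible cells, possibly because cutting one side leaves it tethered by the other.

**2. What should she change first?**

She should build Cre-PhoCl-ERT2-ERT2, using complete Cre with an unblocked N-terminus and a glycine-serine spacer of about seven residues between the ERT2s. The doubled anchor reduces leak, and a single cut removes it. Support for the design is narrow, so she must confirm switching herself.

**3. When can she compare rim and centre?**

She can do so once light-induced clones clearly outnumber background clones, whose starting positions are unknown. She should titrate a 24-hour doxycycline pulse from 2-10 nM, wash, and illuminate promptly. After five to six days, she measures switching with no treatment (U), light alone, doxycycline alone (D) and both (B), choosing the best (B − U)/(D − U) that supplies enough clones.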